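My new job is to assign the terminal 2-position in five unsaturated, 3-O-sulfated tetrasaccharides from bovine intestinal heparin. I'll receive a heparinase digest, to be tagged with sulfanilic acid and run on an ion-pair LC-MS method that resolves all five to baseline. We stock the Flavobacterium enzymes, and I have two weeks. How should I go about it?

Overlapping isomers would be anyone's first fear, but the separation already handles them.

The shortcut would be to see which peaks withstand Δ4,5-glycuronidase. That infers structure from a missing response, and responses can fail for reasons beyond the one I care about. T cells can recognise healthy cells without making the cytokine used to screen them, probably because secretion needs a stronger stimulus, so self-reactive cells get passed as safe.

Here I'd miss free 2-OH ends and call them sulfated. Poor 6-O-sulfation next door is probably one reason, and this heparin is short of it.

Since these tetrasaccharides often resist even when unsulfated at that position, I'll start with Δ4,5 2-O-sulfatase. I'll dilute 100 µL of tagged digest threefold in 5 mM sodium phosphate, pH 7.0, and allow 20 milliunits 24 hours at room temperature, beside an untreated control. I'm looking for a 79.96 Da loss with changed retention. Before tagging, I must save some digest, to check against standards that each apparent 2-O-sulfate lowers the 232 nm maximum by about 2 nm.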